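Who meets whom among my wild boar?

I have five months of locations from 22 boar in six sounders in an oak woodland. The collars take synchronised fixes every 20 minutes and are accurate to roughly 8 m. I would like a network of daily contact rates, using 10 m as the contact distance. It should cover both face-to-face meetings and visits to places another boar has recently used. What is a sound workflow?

Estimate positions between fixes to catch brief meetings between sounders, but keep the raw network too. Interpolation can remove more contacts between sounder-mates than it adds.

1. Fit a continuous-time movement model per boar and predict onto a common one-minute grid. Measure how far predictions lie from the original fixes. A few metres matters at your threshold.

2. Give each pair of positions the weight w = f(distance) × g(lag), with f equal to one within 10 m and zero beyond. Direct contact uses zero lag only. For indirect contact, use g = exp(−lag/T), where T is the mean persistence of the deposited material. Keep A following B separate from B following A.

3. Reduce predicted contacts to 20-minute windows before calculating daily rates. For direct contact, score a window once if any minute qualifies. Summing minutes inflates the total merely by adding time steps.

4. Compare with raw rates, pair by pair. This is the step to spend time on. Count pairs gained, lost, increased and decreased, within and between sounders, and examine predicted separations at each raw contact. The likely cause of losses is that independent smoothing moves companions off their fixes and away from each other. That offset carries over from minute to minute, so even the generous window rule can fail. Constant companions have the most to lose.

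5. Take rare links and their locations from the interpolated network. Wherever sounder-mates decline, publish both rates. Modelling companions jointly might help, although that remedy is untested here. Paths forced through synchronised fixes retain observed contacts, along with their GPS error.

6. Rerun at 5 and 15 m and with alternative fits. Neither network is ground truth, and accuracy for cohesive groups is not established. Thin fine-scale or simulated tracks, including animals travelling together, to 20 minutes and count missed and false contacts.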